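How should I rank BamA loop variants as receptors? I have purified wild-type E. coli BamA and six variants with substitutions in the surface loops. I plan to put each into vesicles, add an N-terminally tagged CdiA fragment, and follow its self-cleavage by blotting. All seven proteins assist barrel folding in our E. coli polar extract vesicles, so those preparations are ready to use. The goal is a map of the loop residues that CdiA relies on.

**Best answer:** Reconstitute all seven proteins in DMPC before you rank anything. Polar extract should give no detectable cleavage even with wild type, so every variant would look defective. Your folding data do not validate that lipid, because CdiA appears to dock on BamA and insert itself without BamA's gating action.

Use about 600 DMPC molecules per BamA. Combine about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea, and sample over four hours at a steady 25 °C. Calculate f = cleaved/(cleaved + uncleaved).

Run wild type and empty DMPC liposomes alongside. Expect roughly 70% or more cleavage with wild type and about a tenth without receptor, which leaves ample room for ranking. At a time before wild type levels off, score each variant as (f_variant − f_empty)/(f_wild type − f_empty). Before mapping a low score onto a loop, confirm that the variant was incorporated and folded equally well.

These expectations rest on one CdiA fragment, so verify the wild-type window first. Your map will describe membranes without lipopolysaccharide.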